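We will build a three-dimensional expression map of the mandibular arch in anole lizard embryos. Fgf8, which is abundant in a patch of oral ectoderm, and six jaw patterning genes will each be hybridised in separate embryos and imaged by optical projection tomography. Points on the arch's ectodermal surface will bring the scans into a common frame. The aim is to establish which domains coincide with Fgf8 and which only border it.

Fgf8 will be visualised by fluorescent tyramide amplification with a peroxidase-linked antibody, in embryos fixed without glutaraldehyde. Conventional heavy NBT/BCIP would obscure the ectoderm's autofluorescence and hence our landmarks. We would then expect ectodermal signal to be mapped into the mesenchyme, with no outward gap, making bordering domains seem to coincide.

Broad domains may be stained chromogenically, to a depth that leaves anatomy complete in trial scans. The reference will be an unstained embryo of the same stage, fixed in 4% paraformaldehyde with 0.2% glutaraldehyde. Thin-plate splines will be fitted and checked on anatomy before being applied to signal. We will report voxelwise medians of at least four embryos per gene, recognising that shared inward error survives this step.

The advantage of fluorescence has not been quantified, so we will measure residual overlap between known ectoderm-only and mesenchyme-only markers. Intersections of about that depth will be classed as unresolved. Because registration cannot securely distinguish contiguous layers, and some genes may occupy both, coexpression will be reported only after confirmation in sections or double-labelled embryos.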